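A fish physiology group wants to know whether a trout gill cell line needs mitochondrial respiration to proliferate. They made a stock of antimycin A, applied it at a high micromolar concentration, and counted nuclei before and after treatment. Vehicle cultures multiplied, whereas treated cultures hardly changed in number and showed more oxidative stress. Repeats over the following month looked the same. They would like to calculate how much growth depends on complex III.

Let doublings equal log2(final count/initial count). Then doublings lost relative to vehicle = target effect + lot-specific effect + noise. Repeating from one stock shrinks only the noise. Saturating the target cannot remove the middle term, and an oxidation marker need not reveal it.

The group must therefore vary the lot. They should compare about three, from at least two suppliers, side by side across doses, and attribute arrest to complex III only if all agree when oxygen consumption is blocked. Lots can disagree in rat H9c2 cells; whether they do in trout cells needs this test.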